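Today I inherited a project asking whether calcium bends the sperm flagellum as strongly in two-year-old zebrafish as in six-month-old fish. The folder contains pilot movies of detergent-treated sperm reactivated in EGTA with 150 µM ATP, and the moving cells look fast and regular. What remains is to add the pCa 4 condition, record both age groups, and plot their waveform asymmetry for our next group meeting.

What does that plot need? Above all, it needs cells that beat in calcium, and the pilot tells me nothing about those. ATP buys speed at the cost of how many zebrafish sperm restart. The cost is steepest in calcium, where 150 µM may silence a preparation that still moves in EGTA.

So I'll reopen the choice of ATP before recording either age group.

First, I'll mix the buffer: 30 mM HEPES-NaOH (pH 7.2), 50 mM potassium acetate, 5 mM MgSO₄, 1 mM DTT and 0.5% NP-40. Sperm go into 20 volumes of this plus 0.1 mM EGTA, then onto ice for an hour at most. Aliquots go into 10 volumes of buffer containing 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂. The ADP makes beat rates less variable.

Next comes the step that matters most. I'll repeat that pair at 100, 150 and 200 µM ATP, leaving ADP alone, with separate notebook columns for percentage active and beat rate. Support for any exact threshold is slim, so my counts will decide. I'll adopt, for every sample, the concentration with the most steadily active cells in calcium. Should calcium alone fail later, reducing ATP is my first move.

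Only then will I record, at roughly 100 frames per second, choosing attached heads with unobstructed tails. Five or more traces spanning a beat give me pooled tangent angles θ along arc length s. Fitting θ(s) = κs + b yields |κ|, the asymmetry to plot. Lopsided residuals would send me back to fit regions individually.

As a check, the young fish should show almost even bending in EGTA and a slower, biased beat in calcium. I'll show percentages active on the same slide, and explain that intact sperm beat much faster.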